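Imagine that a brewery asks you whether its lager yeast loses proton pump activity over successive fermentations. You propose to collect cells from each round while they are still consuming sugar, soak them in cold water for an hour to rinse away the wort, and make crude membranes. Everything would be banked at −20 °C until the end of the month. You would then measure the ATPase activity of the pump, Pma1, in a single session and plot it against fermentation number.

Notice that these cells go hungry and their membranes then get frozen. In crude membranes of AD1-8u- baker's yeast, that combination makes Pma1 undetectable at pH 7.5. We can't assume lager yeast behaves identically, but if it does, your plot would show only background. So split one sample between immediate processing and the soak, and assay each fresh and after a month frozen. Estimate Pma1 as the activity that vanadate blocks in oligomycin's presence. If activity holds, bank your samples. If it collapses, remove the responsible step before collecting the series.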